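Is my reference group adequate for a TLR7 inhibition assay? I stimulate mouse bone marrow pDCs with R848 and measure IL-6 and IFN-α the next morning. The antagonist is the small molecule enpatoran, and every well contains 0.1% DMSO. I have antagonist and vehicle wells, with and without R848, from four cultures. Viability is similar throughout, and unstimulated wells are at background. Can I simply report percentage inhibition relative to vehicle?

Yes, vehicle is the right reference for your experiment.

Reference groups become troublesome in this assay when the antagonist is a phosphorothioate oligonucleotide, such as IRS661, and is compared with another oligo assumed to be inactive. There is limited evidence that the conventional 15-mer control can itself stimulate mouse pDCs, raising IL-6 even when agonist-driven IFN-α looks normal. Those experiments call for an equimolar scramble, checked on every cytokine with and without agonist.

Your antagonist is a small molecule, and your reference wells contain no control oligo. There is no backbone to match, and the solvent is already equal across the plate, so a scramble would tell you nothing.

For each culture and cytokine, subtract the unstimulated DMSO value from both stimulated values. Percentage inhibition is then 100 × [1 − (enpatoran response / DMSO response)]. Average technical replicates first, and report the four culture-level estimates with their mean and confidence interval. Present IL-6 and IFN-α separately, and state the concentrations of agonist and antagonist.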